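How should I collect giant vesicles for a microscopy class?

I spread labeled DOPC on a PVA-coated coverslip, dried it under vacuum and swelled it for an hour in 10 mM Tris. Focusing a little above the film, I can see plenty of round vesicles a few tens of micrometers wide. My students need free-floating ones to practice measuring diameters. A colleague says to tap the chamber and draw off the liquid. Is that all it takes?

Yes, tap the chamber gently and collect the suspension. Tapping causes trouble at around 150 mM NaCl, where vesicles grow as crowded, attached hemispheres and come away in clusters. That situation calls for sparse lipid and gentle pipetting just above the film. Your buffer is only 10 mM Tris, in which DOPC grows as separate, closed spheres that a light tap releases singly. Move them with a cut tip into a chamber pretreated with 3 mg/ml beta-casein for five minutes, so that they do not burst on the glass.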